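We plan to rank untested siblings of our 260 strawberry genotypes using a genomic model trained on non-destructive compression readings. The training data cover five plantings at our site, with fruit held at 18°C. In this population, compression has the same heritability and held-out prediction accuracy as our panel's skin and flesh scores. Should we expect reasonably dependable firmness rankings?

Reply: A whole-berry reading combines tissues, and a sum can obscure variation in one of its terms. Total bone in a healing mouse skull can look normal, for example, when only some surfaces grow less. Something similar may explain why strawberry compression can fall well short of separate hand scores, which ordinarily should remain primary.

If that were costing you, though, the instrument would show poorer heritability or prediction. Yours matches the scores on both, in the relevant population, which is exactly the condition for relying on it. Expect accuracy near your held-out estimate, and go ahead with the compression model.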